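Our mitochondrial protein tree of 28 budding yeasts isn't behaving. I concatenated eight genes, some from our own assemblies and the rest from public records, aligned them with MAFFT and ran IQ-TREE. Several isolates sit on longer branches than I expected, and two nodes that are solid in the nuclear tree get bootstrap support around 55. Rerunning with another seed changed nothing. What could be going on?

My best bet is inconsistent translation or annotation between your sources. Check whether the long branches track the source, then work through these:

1. Genetic codes may be mixed. Table 3 reads CUN as threonine and AUA as methionine, whereas table 4 gives leucine and isoleucine. Look for those systematic swaps, then retranslate everything with each lineage's correct code (not all budding yeasts use table 3).
2. Exon boundaries or frames may be wrong, especially in cox1 and cob. Look for blocks of mismatches, correct them and realign. Also trim overhangs starting at AUA ahead of the conserved methionine, since MFannot under table 3 can pick these false starts.
3. Genes may disagree through introgression. Compare the eight gene trees for supported conflicts.
4. Signal may simply be weak. Partition by gene, and use codon alignments for close relatives.

If support stays low after that, report those nodes as unresolved.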